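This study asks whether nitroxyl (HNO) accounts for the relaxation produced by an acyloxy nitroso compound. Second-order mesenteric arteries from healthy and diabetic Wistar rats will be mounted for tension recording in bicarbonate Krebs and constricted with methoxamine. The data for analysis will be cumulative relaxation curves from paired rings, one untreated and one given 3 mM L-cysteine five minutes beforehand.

We will include 26 µM EDTA throughout and interpret unchanged curves only where cysteine inhibits the HNO donor Angeli's salt in that same group. Without a chelator, even recently added cysteine can miss this donor in healthy arteries, and EDTA restores inhibition. Overlap in chelator-free buffer will therefore be classed as inconclusive and retested, whatever diabetic arteries show.

We will report ΔpEC50 (control minus cysteine) and the change in maximum with confidence intervals. Either a rightward shift or a reduced maximum will qualify as inhibition, which supports but cannot prove HNO involvement.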